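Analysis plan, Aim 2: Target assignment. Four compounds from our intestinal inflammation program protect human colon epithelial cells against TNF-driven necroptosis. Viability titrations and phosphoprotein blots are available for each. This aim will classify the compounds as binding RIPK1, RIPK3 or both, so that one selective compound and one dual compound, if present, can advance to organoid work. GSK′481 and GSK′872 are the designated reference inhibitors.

RIPK3 assignments will rest on recombinant human kinase domain. The endpoints are dye-measured melting temperature minus vehicle, across threefold dilutions from 30 µM, and inhibition of ADP production. Runs qualify only if GSK′872 responds, at 30 µM and 1 µM respectively. Compounds positive in both are binders, those negative in both are probable nonbinders, and the rest remain unresolved.

Cellular thermal shifts will establish RIPK1 engagement against GSK′481. They will not exclude RIPK3 binding, because GSK′872, despite inhibiting the purified enzyme, is expected to track vehicle in cells and cannot validate a negative.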